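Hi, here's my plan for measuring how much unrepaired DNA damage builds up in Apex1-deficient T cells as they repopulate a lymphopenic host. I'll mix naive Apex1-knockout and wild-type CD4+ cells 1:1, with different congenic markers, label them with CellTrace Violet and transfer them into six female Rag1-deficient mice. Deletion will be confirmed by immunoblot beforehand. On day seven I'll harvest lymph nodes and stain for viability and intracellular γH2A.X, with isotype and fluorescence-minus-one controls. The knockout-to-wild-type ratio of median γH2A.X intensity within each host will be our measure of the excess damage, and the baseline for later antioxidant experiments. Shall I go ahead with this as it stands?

The co-transfer gives both genotypes the same host and staining tube, so I am not worried about variation between mice, and six paired comparisons are reasonable. The immunoblot covers deletion at the outset, and the staining controls cover background.

What I need to establish is whether γH2A.X tracks the damage these cells accumulate. It is a good measure after irradiation because double-strand breaks activate the kinases that phosphorylate H2A.X. It also responds to stalled forks, and can report base damage once repair has converted that damage into breaks. But APE1 is the main enzyme that makes that incision. Without it, glycosylases continue removing damaged bases and leave abasic sites, many in an unbroken backbone, which do not themselves trigger the signal. The knockout therefore removes one of the steps connecting the lesion to my readout.

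Could replication rescue the measurement? These cells will divide, and some abasic sites will stall forks or be cleaved by other enzymes, so I might well see an increase. Others will be bypassed, though, and I have no reason to think the fraction producing a signal is the same in both genotypes. Wild-type cells proliferating rapidly in a Rag1-deficient host also generate γH2A.X during S phase. If the knockouts divide less, the ratio could sit near or below one despite a heavy lesion burden, though labs differ on whether deleting Apex1 actually lowers γH2A.X. Matching CellTrace generations would help with division history, but cannot reveal silent lesions. An antioxidant that changed proliferation could likewise move the ratio without changing the damage.

As it stands, I think the plan runs a serious risk of underestimating the damage and giving a misleading baseline. I would keep the transfer but make the primary measurement abasic sites, using an aldehyde-reactive probe on DNA from live cells sorted by congenic marker, with γH2A.X as a secondary measure of damage signalling. Since knockout recovery may be poor, I would first check that it yields enough DNA, pooling hosts if necessary.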